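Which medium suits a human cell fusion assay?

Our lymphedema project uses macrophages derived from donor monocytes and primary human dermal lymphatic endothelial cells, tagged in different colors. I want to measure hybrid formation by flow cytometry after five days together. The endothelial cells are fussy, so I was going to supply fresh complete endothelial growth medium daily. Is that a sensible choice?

Rodent macrophages and lymphatic endothelial cells rarely fuse in rich serum, but do so far more readily without it. Daily complete medium could therefore hide fusion. Let your cells attach overnight with serum, wash three times, and give them five days in low-glucose DMEM plus 1% low-endotoxin, fatty-acid-free BSA, omitting serum and growth factors. Neither human cells nor complete endothelial media are validated here, so pilot both media side by side. Monitor survival, and confirm mixed cytoplasm with multiple intact nuclei, because macrophages eating starved cells also score double-positive.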